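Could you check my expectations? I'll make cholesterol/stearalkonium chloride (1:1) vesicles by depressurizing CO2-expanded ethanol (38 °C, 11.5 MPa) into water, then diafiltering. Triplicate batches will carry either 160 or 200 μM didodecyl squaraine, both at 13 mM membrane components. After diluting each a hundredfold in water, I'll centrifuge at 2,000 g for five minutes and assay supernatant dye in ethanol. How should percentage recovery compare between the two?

Let's imagine that we get a misleading difference in recovery despite tight triplicates, and work backwards. The assay sees only dye left in the supernatant, so dye would have to have sedimented or stuck to something unequally between the two formulations.

The first candidate is that the extra dye disrupts membrane packing, producing aggregates or expelling dye crystals. Against 13 mM membrane components, our loadings are about 1.2 and 1.5 mol%, or one dye per 81 versus 65 membrane molecules. We would need to cross a stability threshold within that narrow interval. That seems unlikely when the two dodecyl chains anchor the dye in the bilayer and charged surfactant outnumbers it more than thirty to one. In water, the vesicles should still repel each other strongly.

Could a smaller structural change matter? A vesicle around 100 nm across is only slightly denser than water and would move roughly a tenth of a millimetre or less during our spin. Even doubling its diameter would leave nearly everything suspended. We would need clumps approaching a micrometre to lose much dye, so modest changes in size or charge won't affect recovery.

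The other candidate is the dilution, which leaves 130 μM membrane components and 1.6 or 2.0 μM dye. Some surfactant could enter the water, and some cationic vesicles could coat the tube. However, the long stearyl chain and its association with cholesterol favour staying in the membrane, and both samples have the same carrier concentration. Any such loss should be modest and similar in percentage terms. Adding excess ethanol then releases the dye, removing differences due to stacking within the membrane.

We should expect high and essentially equal percentage recovery, probably around 90% or more as a rough estimate, relative to each batch's dye content after diafiltration. The 200 μM preparation should simply give about 1.25 times the supernatant dye concentration.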